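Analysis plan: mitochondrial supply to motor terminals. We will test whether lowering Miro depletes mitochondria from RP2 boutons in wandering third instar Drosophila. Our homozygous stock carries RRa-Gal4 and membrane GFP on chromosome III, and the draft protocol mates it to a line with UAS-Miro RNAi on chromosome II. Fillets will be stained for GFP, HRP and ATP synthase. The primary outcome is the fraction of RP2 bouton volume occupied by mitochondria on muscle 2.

By third instar, one driver-GFP chromosome labels essentially only aCC, on muscle 1, while two add RP2, on muscles 2, 9 and 10. The drafted mating could therefore miss our target. We will instead build RNAi/RNAi; driver/driver flies, mate them to the driver stock, and compare their offspring with two-copy controls. Because laboratories report mixed results on this dosage effect, a pilot will establish how often muscle 2 terminals carry GFP and whether Miro falls in RP2. Only boutons traceable to RP2 will enter the analysis.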